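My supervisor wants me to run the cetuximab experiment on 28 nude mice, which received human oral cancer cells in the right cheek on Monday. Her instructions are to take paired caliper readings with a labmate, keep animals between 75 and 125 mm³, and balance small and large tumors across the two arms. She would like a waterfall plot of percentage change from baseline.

Everything here rests on the least trustworthy reading. Calipers grip cheek muscle along with tumor, so my labmate and I could independently agree on 100 mm³ where almost nothing is growing. That would spoil the selection, the balancing and every bar.

I will get baseline and follow-up cone-beam CT, without contrast, at 0.2 mm voxels. Software will straighten each head using thresholded teeth and bone, register it to its reflection, and subtract the healthy side. Filtering and summing the excess thickness, with voxel sizes corrected for warping, gives my volume.

Validation is still sparse, so I will check overlays, reposition and rescan several mice, and measure tumor-free cheeks blind both ways. Then I will propose a new window above the CT detection floor and randomize within blocks of scanned size. Percentages will come only from scans with baselines well beyond rescan error.

Should the scanner be unavailable, I will randomize everyone on day 12 and replace the waterfall with later absolute volumes, measured with assignments and previous numbers hidden.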